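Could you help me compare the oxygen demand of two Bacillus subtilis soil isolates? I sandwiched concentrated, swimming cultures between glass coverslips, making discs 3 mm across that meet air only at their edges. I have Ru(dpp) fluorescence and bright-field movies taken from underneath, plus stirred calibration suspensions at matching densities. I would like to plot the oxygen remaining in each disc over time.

First outline any dense centre in every bright-field frame. Oxygen-starved cells can stop swimming and settle, dimming the dye and mimicking oxygen, which stirred standards cannot reliably correct. Mask that core as inferred anoxic. Convert and integrate only the motile shell, using c/c_sat = (F₀/F − 1)/(F₀ − 1) for linear quenching, where F and F₀ are background-corrected sample and anoxic signals divided by the air-saturated signal. Convert coreless frames whole. This reasoning comes from E. coli, so check that each isolate's central cells are immotile and that oxygen approaches zero at the core boundary.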